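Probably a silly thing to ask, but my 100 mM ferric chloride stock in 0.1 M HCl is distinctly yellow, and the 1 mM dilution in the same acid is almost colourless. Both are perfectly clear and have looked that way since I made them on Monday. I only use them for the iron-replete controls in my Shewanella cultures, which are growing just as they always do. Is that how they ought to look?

Yes, that's exactly how they should look. Ferric iron in dilute hydrochloric acid forms yellow chloride complexes, which absorb mainly in the ultraviolet with a tail into the blue. At 100 mM there is plenty to see, while a hundredfold dilution looks very pale or colourless. The acid keeps the iron dissolved, and with clear solutions and cultures growing as usual, you have no reason to remake or test either one.

For everyday use, a few habits are enough:

- Keep both tightly capped and out of strong light. They should last for months at room temperature.
- Carry on making dilutions in the acid, because in plain water the iron gradually hydrolyses and can precipitate.
- If you need them sterile, use a 0.2 µm filter instead of autoclaving, and add the iron to cooled medium while swirling.
- Remember that the 1 mM solution brings more acid with it for a given dose of iron. Reaching 20 µM adds 2 mM HCl, which well-buffered medium will handle, and you can give the low-iron cultures the same volume of acid to keep them matched.

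You would only need to replace a stock if it turned cloudy or orange-brown, or developed a rusty sediment. Yours are fine to keep using.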